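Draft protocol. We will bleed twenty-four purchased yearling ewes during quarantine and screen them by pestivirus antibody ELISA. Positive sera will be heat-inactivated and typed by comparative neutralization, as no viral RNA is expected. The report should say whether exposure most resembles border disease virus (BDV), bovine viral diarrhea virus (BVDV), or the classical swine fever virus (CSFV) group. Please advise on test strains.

Comments. Each reporting category contains diverse members, but will be seen only through the reagents chosen for it. Forms that a reagent recognizes badly drop out, and a secondary signal can then supply a false identity. In bacterial RNA mapping, for example, a method that captures only one end chemistry can miss the original cut and report a trimmed end as the cleavage site.

Here the secondary signal would be cross-neutralization of BDV. With an ill-matched CSFV representative, it could top the table and conceal a CSFV-related infection.

No single reference strain should represent CSFV. Antibodies to the CSFV-related Italian ovine pestivirus neutralize genotype 2 strongly, whereas genotype 1 tends to rank below BDV. Variation in the E2 surface protein may be responsible, and the evidence is narrow. Please add these steps.

1. In the first run, pair genotype 1 Alfort/187 with genotype 2 Diepholz and Catalonia01.
2. Include BVDV-1, BVDV-2, two BDV strains (one local) and, if obtainable, the ovine virus.
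3. Dilute to endpoint, allowing for titers around 30,000.
4. Compare species by their highest titers, requiring a fourfold margin and agreement among ewes.
5. Send CSFV-leading results to the veterinary authority, since they cannot distinguish swine fever from its ovine relative.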